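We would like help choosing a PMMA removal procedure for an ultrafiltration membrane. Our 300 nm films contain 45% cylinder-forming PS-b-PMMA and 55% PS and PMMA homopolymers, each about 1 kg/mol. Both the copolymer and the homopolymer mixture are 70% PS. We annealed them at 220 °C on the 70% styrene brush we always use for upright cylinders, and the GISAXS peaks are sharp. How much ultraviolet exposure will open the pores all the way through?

Check orientation before tuning exposure, because your cylinders probably lie horizontally, and no dose will turn them into vertical pores.

The total PS fraction is (1 − h)f + hs, where h is the homopolymer loading and f and s are the PS fractions of copolymer and additive. Yours is 0.70, consistent with cylinders. However, your brush was chosen for neat copolymer. Very short chains probably accumulate at the substrate, favoring lying cylinders that let the PS matrix and its homopolymer cover the PS-rich brush.

Follow the primary GISAXS position q* upward from low loadings. A dominant in-plane peak near 0.87q* indicates horizontal cylinders. Confirm this on a cleaved edge, since the evidence behind the prediction is narrow.

If they are horizontal, screen other brushes with the actual blend. Simply reducing h below about 0.2 tends to give poorly ordered, randomly oriented cylinders at this thickness. PMMA-rich additions can give mostly vertical lamellae, but those would leave slits whose walls may collapse. Optimize exposure once a cross-section shows PMMA spanning the film.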